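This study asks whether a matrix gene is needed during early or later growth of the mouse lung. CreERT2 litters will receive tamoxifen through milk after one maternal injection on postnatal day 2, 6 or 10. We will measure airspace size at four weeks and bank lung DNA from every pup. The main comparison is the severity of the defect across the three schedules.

Target-gene deletion will be quantified separately for each schedule, since correcting for growth can greatly overpredict it. In kidney, apparent Pkd1 deletion can fall tenfold or more between day 2 and the second week. Whether lung behaves similarly must be checked here. Copy ratios from inside and outside the floxed region can read retained excision circles as intact alleles, so every age will also receive a calibrated recombined-junction assay. For day 10, we will budget for 1% deletion or less, pooling digital PCR wells until at least 100 junction positives accumulate.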